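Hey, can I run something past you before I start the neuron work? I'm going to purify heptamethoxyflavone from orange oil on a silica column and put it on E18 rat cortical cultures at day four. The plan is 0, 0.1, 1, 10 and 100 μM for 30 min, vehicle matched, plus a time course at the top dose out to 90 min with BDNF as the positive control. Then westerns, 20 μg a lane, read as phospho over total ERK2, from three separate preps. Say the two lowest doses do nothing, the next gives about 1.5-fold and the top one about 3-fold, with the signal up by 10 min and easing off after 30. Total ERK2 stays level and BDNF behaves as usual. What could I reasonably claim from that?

ERK2 is phosphorylated by MEK and dephosphorylated by phosphatases within minutes, so the phospho-to-total ratio gives you a snapshot of that balance. With total ERK2 level, a higher ratio means a larger share of the existing protein is phosphorylated. Your matched vehicle accounts for the solvent, and BDNF confirms that the cultures and the blot respond properly.

The top dose is high enough to make me wonder about injury, since stressed neurons can activate ERK too. For that to explain your result, though, damage would have to be under way within ten minutes, and already be contributing at a tenfold lower dose. You'd have a response at 10 μM that grows with concentration, and an early rise at 100 μM that then subsides, which fits ordinary regulated signalling. Appreciable cell loss over these short exposures is unlikely, and losing cells wouldn't in itself raise the ratio. Whether neurons tolerate 100 μM for a day or two is a separate question that this claim doesn't depend on.

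So, provided the three preps agree, you can say that heptamethoxyflavone causes a rapid, concentration-dependent increase in ERK2 phosphorylation in cultured embryonic rat cortical neurons, without changing total ERK2. There is no detectable effect at 0.1 or 1 μM, about a 1.5-fold rise at 10 μM and about a threefold rise at 100 μM. At the top dose, the response is evident by 10 minutes and declines after 30.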